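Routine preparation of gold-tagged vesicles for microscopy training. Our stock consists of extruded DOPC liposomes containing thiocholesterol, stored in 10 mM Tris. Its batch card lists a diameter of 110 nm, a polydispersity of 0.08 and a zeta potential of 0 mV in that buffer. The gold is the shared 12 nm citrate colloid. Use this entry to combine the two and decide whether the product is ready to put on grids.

1. Use the stock as supplied. Citrate gold is repelled when an anionic lipid such as DPSH makes a membrane negative, but these vesicles are neutral, so that barrier is absent.
2. Add the liposomes to stirring gold and leave them mixing for two hours at room temperature, which allows time for contact with the thiols.
3. Try several ratios, because the best loading is the highest that avoids clumping.
4. Size the product against both stocks. Accept a moderately increased Z-average with one narrow peak, since extra peaks suggest free gold or aggregates.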